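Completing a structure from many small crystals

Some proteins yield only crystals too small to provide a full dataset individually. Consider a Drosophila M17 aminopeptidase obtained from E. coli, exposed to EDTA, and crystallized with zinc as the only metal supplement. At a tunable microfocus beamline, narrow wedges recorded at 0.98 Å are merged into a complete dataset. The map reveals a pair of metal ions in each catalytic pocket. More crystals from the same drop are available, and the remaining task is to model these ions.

The customary procedure is to build the added metal and accept an anomalous peak as confirmation, but manganese passes this test too. Manganese from the host can occupy both sites even after chelation and growth in zinc. A zinc model compensates with an occupancy near 0.8 or a raised B-factor. Such retention is sparsely documented, so test each preparation before final refinement.

1. Back-soak the crystals to reduce signal from the mother liquor, and record X-ray fluorescence with the beam at 0.98 Å. Manganese appears at 5.90 keV and zinc at 8.64 keV.

2. Measure each wedge at both 0.98 and 1.305 Å, which flank the zinc edge at 1.283 Å. This pairing is the essential step. Use the same crystals in both merged datasets, limit the dose, and keep Friedel mates apart.

3. Compute two anomalous difference maps using phases from the refined model and a common resolution limit.

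4. For each site, divide the peak at 1.305 Å by that at 0.98 Å. Zinc's f″ drops from about 2.5 to 0.5 electrons, predicting 0.2. Manganese's climbs from about 1.3 to 2.1, predicting 1.6. Intermediate values may reflect a mixture. Because the datasets differ in noise, calibrate against sulfur wherever it is visible.

5. Interpret the ratios alongside the spectrum, as iron, cobalt, nickel, and copper also give increases. If several candidates survive, bracket their edges as well. That of manganese lies at 1.896 Å.

6. Refine with the identified element's scattering factors and oxygen distances, about 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. Look for flat residual density and B-factors close to those of the ligands. Free each occupancy where necessary, since chelators such as citrate can deplete either site.

When further collection is impossible, weigh the metal peaks against sulfur, obtain elemental analysis, and mark the identity as tentative. This procedure cannot identify magnesium, whose anomalous signal is too weak, and it does not establish which metal the living organism uses.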